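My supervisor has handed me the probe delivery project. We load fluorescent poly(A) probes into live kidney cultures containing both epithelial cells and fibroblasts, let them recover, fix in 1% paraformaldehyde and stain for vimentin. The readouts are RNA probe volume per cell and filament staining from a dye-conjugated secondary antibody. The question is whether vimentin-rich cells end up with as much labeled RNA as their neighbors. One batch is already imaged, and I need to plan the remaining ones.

Live-cell hybridization together with vimentin makes me pause over the fixative. If I were counting contacts between the two by proximity ligation, paraformaldehyde could cost me signal, and I would compare it with methanol followed by acetone on the puncta themselves.

But my vimentin signal comes from an ordinary fluorescent secondary, and my RNA signal comes directly from the probe. Nothing here depends on ligation. Probe volume and vimentin staining tend to look much the same under either fixation, so I have no reason to change the protocol or redo the first batch.

I will keep the 15-minute recovery, fix in 1% paraformaldehyde in PBS for 10 minutes, and permeabilize as before. I will collect whole-cell stacks at the existing settings and use cells without probe to set the background threshold. For each cell, I will record probe volume, vimentin intensity and cell size, since a bigger cell may simply hold more RNA. Then I will compare vimentin-rich cells with their neighbors on each coverslip and see whether the pattern holds across independent cultures.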